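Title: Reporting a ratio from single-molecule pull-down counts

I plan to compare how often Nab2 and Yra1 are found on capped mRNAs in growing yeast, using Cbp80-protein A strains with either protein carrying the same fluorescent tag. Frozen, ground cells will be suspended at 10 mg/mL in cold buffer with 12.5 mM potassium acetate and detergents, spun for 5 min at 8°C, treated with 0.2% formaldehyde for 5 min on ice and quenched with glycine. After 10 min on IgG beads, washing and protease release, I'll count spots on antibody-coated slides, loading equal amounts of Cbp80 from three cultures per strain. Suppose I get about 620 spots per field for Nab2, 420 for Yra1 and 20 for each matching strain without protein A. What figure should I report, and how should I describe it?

Picture one of your mRNPs. Freezing stops its assembly and export, and it thaws into cold buffer with the cell's contents diluted roughly a hundredfold. Its vulnerable period is the few minutes before fixation, when it could lose a protein or collect a stray one. However, cold slows remodelling, low salt favours existing RNA contacts, and dilution makes new encounters much rarer. Low salt could also help a stray protein stick, but erasing your difference would require about a third of the Nab2 spots to arise this way, with no matching gain for Yra1. That seems unlikely, although only mixing differently tagged cells before grinding would measure it.

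The particle then meets brief, cold, dilute formaldehyde, which mainly joins molecules already touching. After quenching, it passes through the beads and onto the slide with its contacts stabilized, so it should still reasonably represent its state in the cell.

Subtract the background and report (620 − 20)/(420 − 20) = 1.5, with the variation across cultures. Describe this as Nab2 being detected on about 1.5 times as many Cbp80-associated particles as Yra1, for equal Cbp80 input. It is a relative frequency of detectable occupancy, and does not give copies per particle or the percentage of all mRNAs bound.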